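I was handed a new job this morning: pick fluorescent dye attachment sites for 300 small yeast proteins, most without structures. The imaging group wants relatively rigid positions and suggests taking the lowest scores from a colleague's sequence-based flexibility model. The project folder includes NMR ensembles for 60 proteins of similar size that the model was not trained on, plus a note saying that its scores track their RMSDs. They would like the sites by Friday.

My picks depend on what that tracking means. Helices and strands generally vary less than loops, so the model might just be telling me to avoid loops. In that case I have no grounds for trusting its finer distinctions.

I need a cheap rival first. I'll take PSIPRED predictions and label helix 1, strand 2 and coil 3. They must be predictions, since my real targets lack structures. I'll rebuild the 60 RMSD profiles by averaging over sliding ten-residue fits, then get two Spearman values per protein, averaging ranks for the rival's many ties. What settles it is model minus rival: I want a positive median backed by a Wilcoxon signed-rank test.

If I get that, I'll shortlist by model score. If I don't, I'll offer predicted helical positions as ties and let labeling practicalities decide.

I should also run CABSflex from one conformer of each test protein. I expect only about 0.7 despite its knowing the fold, so I'll supply backup sites regardless. Ensemble spread partly reflects missing restraints, so I can't promise how much a dye will actually move.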